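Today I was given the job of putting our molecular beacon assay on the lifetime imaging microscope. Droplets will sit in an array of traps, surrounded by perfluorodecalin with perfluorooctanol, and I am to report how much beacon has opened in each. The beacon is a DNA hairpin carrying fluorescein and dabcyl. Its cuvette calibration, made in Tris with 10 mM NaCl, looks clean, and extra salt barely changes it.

Most people would load the calibration buffer straight into the traps. But parked droplets have the same oil interface as flowing ones, and low salt can skew a hairpin's decay there however steady it is in bulk. I could mistake that for opening.

I will instead make every aqueous solution with 150 mM NaCl, then compare closed and fully opened beacon between traps and cuvette. That concentration comes from a single system, so if lifetimes or amplitudes disagree, I will add salt in both formats until they converge before calibrating.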